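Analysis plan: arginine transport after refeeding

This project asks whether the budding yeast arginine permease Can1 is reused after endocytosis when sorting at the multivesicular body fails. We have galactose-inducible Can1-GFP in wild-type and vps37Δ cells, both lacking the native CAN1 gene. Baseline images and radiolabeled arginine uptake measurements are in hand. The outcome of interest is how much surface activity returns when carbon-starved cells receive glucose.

The primary analysis will use cultures in which glucose repression alone limits synthesis. A conventional cycloheximide chase could produce a false negative, because the drug prevents detectable recycling of Fur4 in vps37Δ. That effect is established for only one cargo, mutant and dose, so we will test it for Can1.

We will induce for about 90 minutes, repress for 20, and record baseline uptake. Carbon starvation will last about 60 minutes, and we will proceed only if imaging confirms that Can1 has left the surface. Each culture will then be divided between glucose and glucose with 0.1 mg/ml cycloheximide.

At 3, 10, 30 and 60 minutes, we will calculate 100 × uptake / baseline uptake. Recycling will be scored only when activity and surface fluorescence rise together. Wild type is expected to degrade the cargo and will not count as a positive control.

Recovery confined to untreated cells will justify using the drug later to measure internalization separately, without proving a need for new protein. Recovery in both halves will rule out that use. Recovery in neither will leave the drug's effect undetermined.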